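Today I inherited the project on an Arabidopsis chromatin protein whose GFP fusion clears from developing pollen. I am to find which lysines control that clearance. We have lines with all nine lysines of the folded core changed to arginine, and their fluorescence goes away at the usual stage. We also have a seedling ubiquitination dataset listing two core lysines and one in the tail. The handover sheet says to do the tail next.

Before I drop the core, what does that construct tell me? It shows that a protein with nine changes disappears. One change might protect it while the other eight undo the protection, perhaps by destabilizing the core. More lines would all share that bias, so I need smaller mutants.

The seedling data come from another tissue, but they are my best guide. I will change each of the three listed lysines to arginine alone, then all three together. Expression should be inducible, since a persistent variant could abort pollen.

I will also compare every mutant, including the old one, with wild type before clearance starts and in cells that normally keep the protein. If the old mutant is already dim, its disappearance says very little. Normal brightness would still not clear the core.

Then I will count the fraction of stage-matched pollen retaining signal in each independent line. If the triple persists, I will compare the likeliest site against the other two combined. The answer may yet lie in the tail, but the core stays on my list.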